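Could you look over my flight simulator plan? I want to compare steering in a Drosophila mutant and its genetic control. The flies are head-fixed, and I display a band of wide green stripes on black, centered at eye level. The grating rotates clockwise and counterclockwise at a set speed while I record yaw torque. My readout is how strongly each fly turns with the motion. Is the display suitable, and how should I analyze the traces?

Your display is suitable, and you can keep the band at eye level.

Elevation becomes a concern when flies must remember which pattern on a black background was paired with heat. In that task, eye-level patterns can give almost no memory, so one starts 10–20° above the eye's equator. You are measuring the immediate optomotor response to a wide grating. That involves no learned association and shows no clear dependence on elevation over the range in question.

Mount the heads level and consistently, and keep stripe width, contrast, brightness and speed identical for both genotypes. Use flies matched for age and sex, and interleave the genotypes through the day. Present both directions several times in balanced order, dropping trials in which flight stops.

With clockwise torque counted as positive, calculate each fly's response as (mean torque during clockwise motion − mean torque during counterclockwise motion)/2. This removes any constant turning bias. Then compare the genotypes, treating each fly as one observation, and report the difference with its confidence interval.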